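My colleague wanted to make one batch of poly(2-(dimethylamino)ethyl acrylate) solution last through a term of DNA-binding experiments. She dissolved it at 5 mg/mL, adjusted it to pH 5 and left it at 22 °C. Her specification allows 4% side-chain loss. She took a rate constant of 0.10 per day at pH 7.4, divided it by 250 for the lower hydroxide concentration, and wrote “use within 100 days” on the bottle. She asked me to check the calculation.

The arithmetic is right, but the label should say about two days. Dividing by 250 assumes that these esters respond to bulk hydroxide as simple esters do. For this polymer, the change to pH 5 gives only about sixfold protection initially, so her early rate is roughly forty times too low. Even the slower phase that follows is only about twentyfold slower than its counterpart at pH 7.4.

Her allowance gives a budget of B = −ln(0.96) = 0.041, less any hydrolysis already present. With a provisional initial rate k1 of 0.016 per day, B/k1 is about two and a half days.

To justify longer, she should follow the released fraction x by proton NMR in her own formulation, checking pH throughout. She needs an immediate reading, several more that day and daily readings for at least a week. Fitting two slopes to −ln(1 − x) gives k1, k2 and their breakpoint t1. If B exceeds k1·t1, the limit becomes t1 + (B − k1·t1)/k2, using upper confidence bounds on the rates. A separate batch aged to expiry should confirm it.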